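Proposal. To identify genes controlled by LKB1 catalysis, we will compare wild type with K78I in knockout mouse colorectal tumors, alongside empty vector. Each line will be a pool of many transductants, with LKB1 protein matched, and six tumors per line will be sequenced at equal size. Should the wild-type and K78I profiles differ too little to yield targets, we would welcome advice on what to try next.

Review. Clonal quirks are the customary objection, but pooling many transductants answers it.

My concern is that the contrast depends on one substitution eliminating an activity. When the change merely weakens it, and the response saturates early, both versions give the same answer. Yeast growth tests can do this: a potent enzyme and its active-site mutant both inhibit when strongly expressed, probably because the mutant keeps slight activity.

Your transcriptional program could be similarly easy to satisfy. You would then find few targets, and might turn to a search for scaffolding partners to explain effects that are actually catalytic.

I expect the disappointment you describe. K78I reportedly retains about 10% activity and produces a nearly wild-type profile, even though it fails to restrain growth. Transcription probably just has the lower threshold.

The next experiment, best included from the start, is D194A at matched protein levels. This inactive allele resembles the knockout transcriptionally. Measure phospho-SIK in every line, diluting wild-type lysate into knockout lysate to establish detection below 10%, and confirm that D194A localizes and binds partners normally. Draw your targets from wild type versus D194A, and retain K78I to indicate which of them need only a little activity.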